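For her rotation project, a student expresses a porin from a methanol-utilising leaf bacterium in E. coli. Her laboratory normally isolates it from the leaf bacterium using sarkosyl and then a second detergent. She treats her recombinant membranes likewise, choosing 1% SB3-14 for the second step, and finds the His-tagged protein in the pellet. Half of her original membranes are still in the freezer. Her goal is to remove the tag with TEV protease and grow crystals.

Question 1. Has she shown that E. coli misfolds the porin?

She has not. Prior contact with sarkosyl can itself keep a recombinant porin from dissolving, and a procedure proven in the native organism may not carry over. Folding is better judged after purification, by gel filtration and by comparing heated and unheated gel samples.

Question 2. What is the most informative use of the frozen membranes?

She should extract small portions with and without sarkosyl beforehand, testing 1% SB3-14 and 5% Elugent on each. She should then blot equivalent samples of the wash, extracts and pellets. If one detergent works only when sarkosyl is skipped, the pretreatment is the likely culprit, and she should solubilise total membranes and rely on chromatography for purity. She needs this check because the effect is sparsely documented and many porins escape it.

Question 3. If both detergents extract well, how should she choose?

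She should run a trial cleavage in each. SB3-14 can leave TEV inactive, so Elugent is the likelier choice. She can replace it with 0.45% (w/v) C8E4 by gel filtration before crystallisation.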